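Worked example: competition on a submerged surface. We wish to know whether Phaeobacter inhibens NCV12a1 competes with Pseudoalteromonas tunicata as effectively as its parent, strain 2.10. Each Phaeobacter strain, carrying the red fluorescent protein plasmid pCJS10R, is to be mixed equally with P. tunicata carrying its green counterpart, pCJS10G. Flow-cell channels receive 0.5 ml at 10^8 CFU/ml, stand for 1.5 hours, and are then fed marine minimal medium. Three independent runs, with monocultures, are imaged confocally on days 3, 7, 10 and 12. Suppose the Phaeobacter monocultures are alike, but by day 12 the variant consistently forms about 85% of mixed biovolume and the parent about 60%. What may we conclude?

Carrying a plasmid and making fluorescent protein can slow growth, so the tags might influence the contest. However, both Phaeobacter strains carry the same construct and face the same green-tagged opponent. A shared burden could shift both percentages, but to create a 25-point gap it would have to fall much more heavily on the parent. The similar monocultures make that unlikely. They also argue against the parent selectively losing its plasmid and disappearing from the images.

A second consideration is that biovolume share is a ratio. A rise from 60% to 85% could reflect more Phaeobacter, less P. tunicata, or both. This affects the explanation but leaves the ranking intact, and the absolute biovolumes in the existing images, compared with the monocultures over time, will show which occurred.

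The supported conclusion is that NCV12a1 competes more effectively than strain 2.10 against P. tunicata under these flow-cell conditions. By day 12, its ratio to the competitor is about 5.7 to 1, against 1.5 to 1 for the parent. Because the monocultures are alike, the advantage arises in the interaction and is not simply better biofilm growth. Whether it comes from stronger antagonism, greater tolerance of the competitor or better retention of space remains open.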